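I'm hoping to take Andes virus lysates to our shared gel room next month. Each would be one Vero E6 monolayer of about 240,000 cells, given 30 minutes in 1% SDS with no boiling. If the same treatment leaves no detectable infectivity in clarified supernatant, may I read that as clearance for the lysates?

Validate on infected cells before moving anything. Their lysates can remain infectious in unheated 1% SDS even when free virus is undetectable.

Begin instead with 100 µl of 0.5% NP-40 substitute per aspirated monolayer for 30 minutes at room temperature, which leaves no detectable Andes virus in such cultures. Test your exact protocol on triplicates of your heaviest sample by removing the detergent, culturing and passaging. None may yield virus, while PBS-treated infected cells and spiked, processed uninfected lysate both must. Stay in containment until you have that result and biosafety approval.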